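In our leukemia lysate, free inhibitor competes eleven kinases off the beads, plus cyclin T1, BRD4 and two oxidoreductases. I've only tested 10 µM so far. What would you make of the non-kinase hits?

Cyclin T1 is most likely a passenger, the oxidoreductases may well be direct binders, and BRD4 could be either.

Check whether CDK9 is among your eleven kinases. It pairs with cyclin T1 to form P-TEFb, which also binds BRD4, so displacing one kinase could remove all three. However, chemically diverse kinase inhibitors, including BI 2536 and fedratinib, bind BRD4's bromodomains directly, and neither recovering CDK9 nor lacking an obvious acetyl-lysine mimic rules that out. That matters in leukemia cells, where BET inhibition alone can stop growth.

Look up BRD2 and BRD3 in your data, since they lack BRD4's P-TEFb binding motif. If all three are enriched over ligand-free beads, treat them as putative direct binders of the bead ligand. If BRD2 and BRD3 are detectable in the lysate but unenriched, capture through CDK9 remains a good explanation.

Oxidoreductases have cofactor and substrate pockets that can accommodate kinase inhibitors. NQO2 is the classic example and binds imatinib. Binding alone doesn't mean they contribute to your phenotype.

Next, I'd run eight doses from 3 nM to 10 µM plus DMSO, since your single high dose can't separate potent targets from marginal ones. Passengers should follow their kinase's curve, while a distinct curve suggests independent binding. Include separate samples with 1 µM JQ1 and a structurally unrelated, selective CDK9 inhibitor. If JQ1 removes BRD4 but leaves CDK9, capture depends on the bromodomains. If the CDK9 inhibitor removes all three P-TEFb and BRD4 components, BRD4 is probably riding along.

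Confirm anything competed near your cellular working concentration with purified bromodomain binding or enzyme assays, then NanoBRET or CETSA in cells. Don't use MYC loss to decide, because both CDK9 and BRD4 inhibition cause it.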